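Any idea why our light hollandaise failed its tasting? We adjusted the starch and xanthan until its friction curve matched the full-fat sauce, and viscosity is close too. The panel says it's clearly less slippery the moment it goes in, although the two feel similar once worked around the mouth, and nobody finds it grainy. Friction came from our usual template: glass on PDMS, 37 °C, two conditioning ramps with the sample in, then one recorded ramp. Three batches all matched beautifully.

My best bet is that your template discards the moment the panel is describing. Two conditioning ramps shear the sauce, warm it and spread oil over the PDMS, so the recorded ramp resembles sauce already worked around the mouth. Your panel agrees that those match. Friction can fall further between ramps in a light sauce thickened with starch and xanthan, nearly erasing the initial gap. The full-fat sauce probably forms an oil film immediately, while the light one needs breaking down first.

If the software saved the conditioning ramps, overlay the first ones, including the low speeds. Average only same-numbered ramps across fresh loadings, since each ramp measures a different state of the sauce. If they weren't saved, rerun the template recording all three. To see how quickly any gap closes, run both sauces this way:

- Run in the PDMS beforehand with a reference fluid, then clean it, and use clean surfaces for every loading.
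- Load fresh sauce gently at serving temperature, with a short, fixed wait.
- Record from the first movement at about 10 mm/s for 60 to 120 seconds, since a ramp mixes up speed and time effects.
- Repeat with three fresh loadings each.

If the light sauce starts higher and then converges, reformulate against the first ramp, or the first few seconds of friction and the time taken to settle. I'd try making the fat available sooner, with slightly larger droplets or a little less emulsifier, while checking stability during hot holding. More starch or xanthan may just delay oil reaching the surfaces.

If the early traces also match, check viscosity next. A match at one shear rate or after preshearing can hide a higher yield stress, which makes a sauce slow to spread. Compare rested samples from about 0.1 to 1,000 reciprocal seconds, at serving temperature and 37 °C, and cut back the thickeners if the light sauce is stiffer at the low end.

Failing that, repeat on saliva-wetted PDMS, since oil wets bare silicone much more readily than it wets a tongue. If nothing separates them, screen the next prototypes with a few tasters scoring only immediate slipperiness.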